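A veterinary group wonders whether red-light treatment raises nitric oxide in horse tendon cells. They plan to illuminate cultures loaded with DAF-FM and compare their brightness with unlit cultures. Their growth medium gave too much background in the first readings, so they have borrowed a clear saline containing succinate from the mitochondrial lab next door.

**1. Why might this plan mislead them?**

Fuels are not interchangeable. Red light can lower the signal with succinate, raise it with pyruvate, and leave it unchanged without substrate.

**2. What should they change?**

They should make 8 mM sodium pyruvate their default, testing succinate and substrate-free saline beside it. Each buffer gets its own unlit wells and its own value of 100 × (lit − unlit)/unlit.

**3. Is a rise then guaranteed?**

No. Support is limited to one retinal line, wavelength and dye, so that side-by-side test must settle how tendon cells behave.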